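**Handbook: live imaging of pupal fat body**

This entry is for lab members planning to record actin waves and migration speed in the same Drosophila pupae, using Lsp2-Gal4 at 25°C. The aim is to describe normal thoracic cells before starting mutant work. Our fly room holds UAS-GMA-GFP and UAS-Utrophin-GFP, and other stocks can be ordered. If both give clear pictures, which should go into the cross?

1. Order UAS-LifeAct-GFP instead. GMA-GFP and Utrophin-GFP can change these cells' speed despite clear labelling, which can bias your baseline. LifeAct-GFP can label them without a detectable change, though a small one is possible.
2. Add NLS-mCherry, so that tracking is independent of actin labelling.
3. Collect siblings lacking LifeAct-GFP too. The preference rests on one line per reporter, so a new line needs checking.
4. From 16 hours after puparium formation, film nuclei by widefield microscopy every 5 minutes for 3 hours. Match region and interval between groups, because abdominal cells are slower and longer intervals lower measured speeds.
5. Track automatically, correct or delete faulty tracks, and keep those lasting 1.5–3 hours. Average within each pupa, since animals are the replicates.
6. Score cortical waves by eye, because LifeAct-GFP also gives non-cortical signal.
7. Calculate a confidence interval for the speed difference between groups, adding pupae if it is too wide. If speed shifts, take speeds from reporter-free siblings. If the interval excludes a bias that matters, adopt the line.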